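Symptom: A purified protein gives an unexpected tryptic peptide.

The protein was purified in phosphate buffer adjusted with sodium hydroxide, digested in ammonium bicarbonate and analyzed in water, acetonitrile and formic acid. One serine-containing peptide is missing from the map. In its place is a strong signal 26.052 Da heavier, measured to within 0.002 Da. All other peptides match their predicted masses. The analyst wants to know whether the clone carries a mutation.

Fragment the heavier peptide and locate the shift. A gain of 26.052 Da fits replacement of serine by leucine or isoleucine. If that is the explanation, every b or y ion containing that position will carry the extra mass, and those lacking it will match the original prediction.

A gain near 26 Da deserves another interpretation when peptides have contacted triethylamine. Even fresh or distilled reagent can contain acetaldehyde, which adds 26.016 Da to free N-termini. Trimethylamine and tripropylamine similarly add 12 and 40 Da, and pretreating the reagent with a primary amine suppresses these adducts. Here, however, the bases were sodium hydroxide and ammonium bicarbonate. No trialkylamine touched the sample, and the measured shift is also well outside the error allowed for the acetaldehyde product. There is no reagent to pretreat.

Proceed with the normal variant workup. Repeat the search with amino acid substitutions allowed, inspect the fragments on either side of the proposed site, and sequence the plasmid. The DNA will also distinguish leucine from isoleucine, which have identical masses.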